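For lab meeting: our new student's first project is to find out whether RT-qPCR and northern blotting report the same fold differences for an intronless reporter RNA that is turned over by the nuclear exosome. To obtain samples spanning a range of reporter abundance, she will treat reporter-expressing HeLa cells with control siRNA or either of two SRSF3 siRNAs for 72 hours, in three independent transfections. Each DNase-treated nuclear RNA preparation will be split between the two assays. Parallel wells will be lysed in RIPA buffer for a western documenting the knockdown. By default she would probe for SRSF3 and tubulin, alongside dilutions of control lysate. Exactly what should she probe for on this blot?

I need to start from what this blot will show, which is the amount of antibody-reactive SRSF3 extracted by RIPA, relative to tubulin. A weaker band should mean knockdown, but could also come from underloading, poor transfer or poor extraction. Tubulin covers loading and gross transfer problems, and the control dilutions show whether the signals respond to amount and roughly how much protein remains. Tubulin does not report nuclear extraction, but RIPA ordinarily releases SR proteins adequately, and all wells get the same lysis. I see little reason for two different siRNAs against SRSF3 to make it insoluble instead of depleting it. These are whole-cell lysates, so tubulin is a suitable control even though the RNA is nuclear.

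Should she also probe for exosome subunits or an adaptor such as MTR4? A change in the reporter could reflect an indirect effect on the decay machinery, compensation by other SR proteins or an off-target effect. Those would matter if she were claiming that SRSF3 directly promotes decay. Her question, though, is whether two assays give the same fold differences. Each RNA preparation is split between them, so whatever changes the reporter's abundance changes it for both. The same reasoning disposes of fractionation markers, since any cytoplasmic carryover is shared, and a blot of parallel whole-cell lysates could not assess it anyway.

Could the knockdown make the assays disagree? It might alter the reporter's length or produce fragments that qPCR counts but that fall outside the main northern band. That would be a finding of the comparison itself, and no additional antibody would resolve it. Likewise, if the treatment gives too narrow a range of abundance, the RNA measurements will show that directly.

I can find no risk to her conclusion that another target would reduce. She should probe for SRSF3 and tubulin, alongside the dilutions of control lysate, as planned.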